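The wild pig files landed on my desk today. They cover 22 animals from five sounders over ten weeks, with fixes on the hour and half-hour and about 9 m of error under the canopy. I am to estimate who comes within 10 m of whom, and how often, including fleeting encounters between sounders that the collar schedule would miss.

A quick network from separately interpolated tracks could understate contact inside sounders while looking richer overall. I would see new links between near-strangers and overlook companions losing more contacts than they gained. Smoothing each pig a few metres off its fixes is the likely cause, though that is unproven.

I will therefore collapse minute predictions into half-hours, accepting any close minute. Since even that can miss recorded encounters, I will tabulate raw and predicted daily rates pair by pair, split by sounder membership. Any sounder-mates whose rate drops get both figures reported.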